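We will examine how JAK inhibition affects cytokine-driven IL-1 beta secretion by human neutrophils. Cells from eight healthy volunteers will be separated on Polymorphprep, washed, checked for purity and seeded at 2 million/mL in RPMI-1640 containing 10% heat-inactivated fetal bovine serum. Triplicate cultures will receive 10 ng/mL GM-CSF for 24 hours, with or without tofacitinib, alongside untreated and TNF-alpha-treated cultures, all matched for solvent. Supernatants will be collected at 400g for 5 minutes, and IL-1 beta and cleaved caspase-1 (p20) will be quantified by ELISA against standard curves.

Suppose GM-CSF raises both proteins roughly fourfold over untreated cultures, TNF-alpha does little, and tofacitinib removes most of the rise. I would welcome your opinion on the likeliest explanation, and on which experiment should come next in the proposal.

My first thought is that GM-CSF signals through JAK2, which tofacitinib can inhibit, whereas TNF-alpha does not directly use JAKs, so the pattern fits.

I do wonder about survival, because GM-CSF delays neutrophil apoptosis and tofacitinib would reverse that. Viability might differ roughly twofold at 24 hours, but the supernatant accumulates from the start, when all cultures are alive. Live-cell hours probably differ by 1.5-fold or less, well short of fourfold. Passive leakage should favor the dying, untreated cultures.

I also consider monocytes, which make far more IL-1 beta per cell. A percent or two could contribute, but the purity check limits this, and GM-CSF alone is a weak trigger of their secretion.

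I think the likeliest explanation is JAK2-dependent induction of pro-IL-1 beta in neutrophils, accompanied by caspase-1 activation and release, with longer survival adding a little. These data do not establish NLRP3 involvement or direct inflammasome inhibition by tofacitinib. I would next run a 2–24-hour time course with and without tofacitinib in immunomagnetically purified neutrophils, measuring phospho-STAT5, IL1B mRNA, precursor and cleaved proteins, secretion and annexin V staining. Adding MCC950 and a caspase-1 inhibitor would separate priming from processing.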